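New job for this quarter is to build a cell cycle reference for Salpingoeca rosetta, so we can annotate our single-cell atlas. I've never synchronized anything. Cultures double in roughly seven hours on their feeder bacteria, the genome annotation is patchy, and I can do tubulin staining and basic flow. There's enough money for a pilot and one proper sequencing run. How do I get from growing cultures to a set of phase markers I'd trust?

I'd sort unsynchronized cells by DNA content, which avoids arrest artifacts.

Use the pilot to get clean DNA peaks and intact RNA. Harvest exponential, mostly solitary cells, wash away bacteria, fix in cold methanol, stain with DAPI under RNase-free conditions and gate out doublets. Check that spindles are enriched in G2/M.

Then sequence G1, S and G2/M fractions from three independent cultures, using poly(A) selection and about 20 million reads each. Extend gene models with those reads, since missing 3′ ends lose atlas counts.

Keep markers that replicate and covary in your atlas, checking that PCNA peaks before cyclin B.

If peaks won't resolve, pilot aphidicolin block and release, sampling hourly through the second division alongside untreated controls. Arrest may distort the first cycle, and transcripts can peak before visible division, so assign phases to time points by their overlap with atlas markers.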